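## When the inducer lowers the readout

In CRISPRi screens with arabinose-inducible dCas9, the inducer can lower the very activity used to score guides. This happens with gusA in E. coli BL21(DE3) carrying pBAD-dCas9 in LB. The usual 0.2% arabinose leaves GusA activity low even when glucuronide is present to induce it. Low activity can then be mistaken for knockdown. An arabinose-matched no-guide control reveals the problem but cannot restore the range needed to rank guides.

Induction is also unnecessary in this system. With dCas9 and a constitutive guide on one p15A plasmid, the best guides lower GusA activity about 100-fold without arabinose.

## Why arabinose interferes and why guides work without it

One possible explanation for the low activity is catabolite repression of the gus operon. Burden from abundant dCas9 is another, though it fits less well because abundant dCas9 from a glucuronide-induced promoter leaves no-guide activity high. Omitting arabinose avoids the problem either way.

Knockdown without induction probably comes from dCas9 leaking from pBAD. Western blots show robust dCas9 only with arabinose, so judge the need for induction by target activity.

## Piloting without arabinose

For gusA, dilute overnight cultures 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar. Grow for 3 hours at 37°C, then assay washed, permeabilized cells.

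Compare a no-guide strain with a few guides targeting the non-template strand within about 500 bp of the start codon, running each with 0.2% arabinose in parallel. Include a no-guide baseline without pNPG. Without arabinose, expect pNPG to raise no-guide activity about 100-fold and the best guides to bring it back near baseline. If arabinose lowers no-guide activity, it is confounding the assay.

If every guide is weak without induction, the first thing to try is titrating arabinose upward from very low doses. A useful dose may not exist, so accept only one that improves knockdown while preserving no-guide activity.

## Other targets and constructs

Uninduced pBAD-dCas9 also lowers GusA in other enteric strains and mixed cultures, but knockdown can be weaker. Check first with other media, copy numbers, and chromosomal or two-plasmid systems. Don't assume that arabinose either suppresses or spares other targets.

## Deciding whether to induce

Using 0.2% arabinose remains right for producing or detecting dCas9 protein, and is reasonable for CRISPRi when it leaves the no-guide readout and growth unchanged. For gusA, make no arabinose the default. If good guides approach baseline in the pilot, run the whole screen without it.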